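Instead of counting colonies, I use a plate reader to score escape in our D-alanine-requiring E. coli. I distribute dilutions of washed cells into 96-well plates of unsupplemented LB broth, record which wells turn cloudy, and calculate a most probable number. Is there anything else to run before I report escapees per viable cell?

Yes, because a clear well may have held a fragile escapee that burst in LB. Run the same suspensions in parallel in 37.5 g/L brain-heart infusion with 100 g/L sucrose and 5 mM magnesium sulfate. Obtain viable counts from D-alanine-supplemented dilutions in each broth. Wait until no further wells turn positive, then confirm by subculture in the same selective broth. Report both frequencies with confidence intervals, and use the higher for containment. Protective agar can reveal roughly tenfold more escapees, but your paired wells must establish the difference in liquid.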